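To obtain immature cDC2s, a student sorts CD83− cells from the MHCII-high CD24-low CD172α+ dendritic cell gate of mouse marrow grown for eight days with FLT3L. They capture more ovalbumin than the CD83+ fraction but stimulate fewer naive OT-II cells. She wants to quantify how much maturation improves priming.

CD83 negativity also describes CD115+ CX3CR1+ precursors, which capture avidly, prime poorly and can fill half this gate. With precursor, immature and mature counts P, I and M, removing CD83+ cells raises the precursor share from P/(P + I + M) to P/(P + I). Her sort therefore concentrates weak stimulators, although true immature cDC2s prime CD4 cells strongly.

She should remove P first by staining cold and gating CD115− CX3CR1− cells, then split those by CD83 and compare priming at matched cell numbers.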